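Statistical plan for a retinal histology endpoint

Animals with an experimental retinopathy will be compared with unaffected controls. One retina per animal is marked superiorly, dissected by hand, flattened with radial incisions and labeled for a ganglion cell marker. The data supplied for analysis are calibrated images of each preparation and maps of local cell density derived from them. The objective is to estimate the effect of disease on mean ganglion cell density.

All density maps will be averaged over one shared anatomical region. Averaging each over its own outline would compare different parts of the retina, because hand dissection leaves behind varying amounts of the sparsely populated margin. Greater loss gives a higher mean and a lower total, however accurate the map. Should diseased tissue tear more readily, a true deficit could disappear from the means.

First, trace each preparation at a single spatial scale, omitting the incisions, and identify the optic disc. Express each tissue pixel by its radius from the disc and its angle from superior.

Second, remove the incision gaps so that they do not erode the overlap. Group pixels into narrow concentric rings, sort each ring by angle, discard the empty incision pixels and lay out the remainder as a centered row. Density values travel with their pixels, while folds and holes keep their places as missing data.

Third, superimpose the transformed masks of both groups at the disc and retain only positions present in all of them. If orientation marks prove unreadable, substitute the tissue within the largest disc-centered radius preserved throughout.

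Fourth, average each map over this region. Compare groups using one mean per animal, and give the difference with a confidence interval.

Fifth, assess coverage. Treat the union of the masks as an approximately intact retina, subtract each preparation's area from it and compare the shortfall between groups. Examine the edges, as a small preparation may instead reflect shrinkage or a small eye.

Finally, subtract the average control map from every individual map to reveal recurring local losses, and tabulate whole-mount means beside the restricted ones. Evidence on the typical discrepancy is thin, and it should be slight if the preparations are complete. A group difference that narrows after restriction points to uneven coverage. State that disease in the excluded periphery remains unassessed.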